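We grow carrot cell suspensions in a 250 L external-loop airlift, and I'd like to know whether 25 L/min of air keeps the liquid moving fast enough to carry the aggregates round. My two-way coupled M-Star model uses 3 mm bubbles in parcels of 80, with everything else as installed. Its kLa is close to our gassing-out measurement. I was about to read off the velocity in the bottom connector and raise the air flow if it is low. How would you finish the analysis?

The usual approach is to accept the flow field once kLa matches, but kLa can match while the velocity is badly wrong. M-Star's default has multiplied one bubble's force by the square root of the parcel count, so your 80 bubbles probably drive the loop like nine. Expect roughly half the speed that individual tracking would give. The slow loop keeps gas in longer and props up kLa, so you could end up adding air you don't need.

Check the third-law coupling exponent, the n in the force multiplier N^n, and rerun with n = 1. Do this before adjusting parcel size, then reduce N as far as your budget allows.

Next, run N = 1, in a smaller geometry if necessary, and compare it with a matching parcel case on time-averaged velocity, holdup and kLa. Confirm that the surface is stable and local gas fractions stay below one, although trouble there is mainly a concern in industrial vessels. Finally, check against measured loop circulation and holdup. Then read the connector velocity and decide about the air.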